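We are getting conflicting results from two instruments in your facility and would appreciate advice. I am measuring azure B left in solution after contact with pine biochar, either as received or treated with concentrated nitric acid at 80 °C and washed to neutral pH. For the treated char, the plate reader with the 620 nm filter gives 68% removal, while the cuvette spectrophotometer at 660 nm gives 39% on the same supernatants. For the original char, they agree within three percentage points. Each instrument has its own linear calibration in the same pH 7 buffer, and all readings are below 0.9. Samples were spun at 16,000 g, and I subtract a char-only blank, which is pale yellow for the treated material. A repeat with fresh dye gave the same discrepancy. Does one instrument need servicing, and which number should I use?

Neither instrument is likely to need servicing, since they agree on the original char, and I would not report either number for the treated one yet. Most likely, the nitric acid produced soluble, humic-like fragments, which explain the yellow blank and can bind azure B in solution. Shifting its band from about 646 nm toward the red would lower the 620 nm reading relative to 660 nm, as you see. A char-only blank cannot correct a change in the dye's own spectrum, and the true removal need not lie between your two values.

To check, add a known amount of dye to char-only supernatant and to buffer. Scan both from 400 to 800 nm alongside a real sample, and read them on both instruments. If the spiked supernatant reproduces the discrepancy, leachate is responsible. If only the real sample is distorted, suspect chemical alteration of the dye on the char, which HPLC or TLC should reveal. If all the spectra look normal, read the cuvette at 620 nm, and bring us the plate if the instruments still disagree at that wavelength.

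Washing to neutral pH can leave these fragments behind. Shake the char in 0.1 M sodium bicarbonate at about 100 mL per gram, repeating until the washes are colorless, or use 0.01 M NaOH if color persists. Follow with 0.01 M HCl, water and an overnight soak in assay buffer. Treat the original char identically, and rerun once the spike has a normal spectrum and about 95 to 105% recovery at both wavelengths. Uptake may fall, because the fragments carry acid groups too.

For existing supernatants, try diluting with an equal volume of ethanol to break up the complex, using matched standards and confirming recovery with the spike. If that fails, measure the dye by HPLC.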